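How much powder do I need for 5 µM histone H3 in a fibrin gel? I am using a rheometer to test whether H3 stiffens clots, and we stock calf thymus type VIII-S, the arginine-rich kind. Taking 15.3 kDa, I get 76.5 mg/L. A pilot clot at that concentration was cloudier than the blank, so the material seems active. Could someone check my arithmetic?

Reporting that as 5 µM H3 would overstate your dose and credit H3 with stiffness changes that other proteins may cause. Your multiplication is fine, but the product name only describes amino acid content. Tryptic LC-MS/MS puts H4 and H2 variants at the top and H3 among the lesser components. If your bottle were 10% H3, for example, you would be adding just 0.5 µM.

Buy recombinant or individually purified H3, and use 76.5 mg/L of that. Adding extra VIII-S will not help, because the other histones increase with it.

If core histones collectively would answer your question, keep your recipe and write "76.5 mg/L mixed core histones" with the lot number. Have each lot measured, since the composition data come from just one lab. Request LC-MS/MS with variants pooled by family and shared peptides counted once, then run a quantitative blot against purified standards, as digestion can underrepresent H3.

The cloudiness cannot confirm what is in the bottle. This fraction raises turbidity by varying amounts and can make fibers either thicker or thinner.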